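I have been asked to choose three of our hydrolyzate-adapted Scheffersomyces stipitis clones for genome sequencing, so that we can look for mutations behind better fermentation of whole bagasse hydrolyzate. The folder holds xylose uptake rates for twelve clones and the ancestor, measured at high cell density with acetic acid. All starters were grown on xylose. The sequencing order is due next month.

These rates describe cells that were already induced. If adaptation improved the switch from glucose to xylose under acid stress, I could reject exactly the clones worth sequencing. That is only a possibility, so I will check by repeating the assay with glucose-grown and xylose-grown starters of everything, harvested while sugar remains. I will divide xylose consumed by time and mean biomass, counting from pitching so that lag is included, and rank each set against the ancestor. If they disagree, the glucose-grown ranking takes priority, because our hydrolyzate forces that switch.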